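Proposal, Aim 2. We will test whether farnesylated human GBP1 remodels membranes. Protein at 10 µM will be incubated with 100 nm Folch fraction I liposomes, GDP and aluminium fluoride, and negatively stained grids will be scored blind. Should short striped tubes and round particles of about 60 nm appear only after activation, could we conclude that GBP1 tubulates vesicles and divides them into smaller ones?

Review. The inference uses shape to establish that an object contains membrane. However, proteins that polymerise by themselves can make rings and cylinders with no bilayer inside. When one trigger starts both polymerisation and binding, an untriggered control cannot separate them.

The proposed products closely match GBP1's free polymers, which appear as discs about 59 nm wide or, from the side, as short tubes with layers about 8 nm apart. Even blinded scorers could thus record tubulation and fission in a sample where the protein had scarcely touched a vesicle.

The chosen lipid makes this plausible. Although anionic, Folch fraction I can remain largely bare while discs and stacks accumulate around it, and 10% phosphatidylserine or PI(4,5)P2 doesn't change that. Binding is supported by brain polar lipid extract, or by Folch with 25% cholesterol. The basis is unresolved and not every laboratory sees the same thing, so the applicants should examine their own stocks.

I recommend running polar extract beside Folch, each at 0.5 mg/ml, and adding an activated reaction without liposomes. Any shape that also appears there is no evidence of remodelling. Before scoring begins, binding should be established by an activation-dependent increase in protein-to-lipid FRET, together with a fringe of roughly 28 nm that traces recognisable vesicles.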